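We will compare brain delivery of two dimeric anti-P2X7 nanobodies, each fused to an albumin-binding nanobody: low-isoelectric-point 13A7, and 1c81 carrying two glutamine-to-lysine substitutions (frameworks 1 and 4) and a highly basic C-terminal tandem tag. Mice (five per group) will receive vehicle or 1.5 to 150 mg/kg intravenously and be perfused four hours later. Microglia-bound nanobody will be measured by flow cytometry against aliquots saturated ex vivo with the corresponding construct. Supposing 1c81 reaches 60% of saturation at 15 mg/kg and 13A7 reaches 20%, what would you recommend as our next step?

The first thing I'd weigh is whether the added charge distorts the readout. The substitutions and tag lie outside the binding loops, so a large affinity loss is unlikely, and it would tend to reduce 1c81's occupancy. Normalising each construct to its own saturated aliquot handles differences in detection. Nonspecific sticking would have to supply about two-thirds of the in vivo signal to erase the gap, which seems unlikely after washing, and stickiness at the saturating concentration would inflate the denominator too.

The other issue is attribution. These are different binders, so affinity could contribute alongside charge, and threefold occupancy needn't mean threefold brain concentration. That limits the mechanistic claim, but 1c81 still engages more microglial receptor at the same dose, consistent with cationisation helping it cross the barrier.

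I'd take the basic 1c81 construct forward. Compare it with unmodified 1c81 in the same albumin-binding format around 15 mg/kg to isolate the contribution of charge, adding later time points and a functional readout such as ATP-induced dye uptake by microglia. Binding curves and an excess-competitor control can run alongside. If the advantage holds, try the same modifications on 13A7.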